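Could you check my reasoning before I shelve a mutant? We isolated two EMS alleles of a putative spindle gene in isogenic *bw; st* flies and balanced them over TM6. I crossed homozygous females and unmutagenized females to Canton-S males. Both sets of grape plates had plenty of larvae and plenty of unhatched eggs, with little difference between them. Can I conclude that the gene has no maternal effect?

Not yet, because similar hatching can conceal different failures. Unmutagenized *bw; st* mothers can lose around half their embryos, apparently before the first mitosis ends. That observation has limited support, so measure it in your stock.

1. Repeat with parental females, mutant/TM6 sisters and mutants carrying both alleles, all mated to Canton-S. Sisters show healthy hatching, but used alone they can inflate the effect by masking background defects.
2. Count hatching among 300 to 400 eggs per genotype after two days at 25°C. Substantial disagreement between controls means hatching cannot settle this.
3. Fix short collections at about 50 and 90 minutes, aiming for 150 or more eggs per cross. With DAPI, assign cycle ≈ 1 + log2(nuclei) through cycle 8, then use peripheral nuclei.
4. Run ordinal logistic regression on genotype and time, testing the three ranked pairwise P values against 0.0167, 0.025 and 0.05 until one fails.
5. Refit after dropping the parent's arrest stage from every genotype. Report both versions and the proportions dropped.

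A maternal effect is supported if the controls now agree and the mutant differs from both. An effect at the discarded stage requires outcrossing or transgenic rescue.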